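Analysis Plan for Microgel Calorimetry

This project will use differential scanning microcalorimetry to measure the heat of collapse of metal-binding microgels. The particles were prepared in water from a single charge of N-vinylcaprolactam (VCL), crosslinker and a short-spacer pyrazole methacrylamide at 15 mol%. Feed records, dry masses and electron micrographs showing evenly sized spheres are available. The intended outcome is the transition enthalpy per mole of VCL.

We will not calculate VCL content from the feed. Fast-reacting comonomers bearing hydrophobic groups near the backbone can form uniform, almost VCL-free particles, leaving nothing to collapse.

Internal-standard proton NMR of dialyzed, dried product will first give comonomer moles, n. Neglecting crosslinker, VCL moles equal (m − nM)/139.2, where m is sample mass in grams and M is comonomer molar mass.

A featureless thermogram without poly(VCL) NMR signals will be reported as VCL exclusion. We will then substitute a long-spacer methacrylate, or delay comonomer addition to lessen enrichment, and reassay.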